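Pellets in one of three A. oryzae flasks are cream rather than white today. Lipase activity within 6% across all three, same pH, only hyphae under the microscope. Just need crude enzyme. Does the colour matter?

No, not for crude enzyme. Cream is within the normal range for A. oryzae pellets, and usually reflects small differences in pellet age, density or pigment picked up from the medium. With matching activity and pH, and only hyphae under the microscope, you have no sign of a problem.

Harvest all three as planned and pool them. Filter through Miracloth or spin out the pellets, then keep the liquid at 4 °C for use over the next few days. For longer storage, freeze aliquots, since the crude broth also contains proteases, and check that one keeps its activity after thawing.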